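A cancer researcher who has implanted a fluorescent tumour in a mouse naturally assumes that a glowing lymph node contains cancer. Yet resident cells in the node collect and hold the fluorescent protein even when no cancer has spread. Scores are inflated unless those cells are identified and excluded. Any label that is stored can testify to something that is no longer, or never was, present.

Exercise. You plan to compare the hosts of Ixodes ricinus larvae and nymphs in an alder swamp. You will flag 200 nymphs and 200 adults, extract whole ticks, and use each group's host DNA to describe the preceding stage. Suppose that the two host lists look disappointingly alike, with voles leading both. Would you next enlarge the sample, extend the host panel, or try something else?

Solution. The tick's midgut cells store material, as the node's resident cells do. Vole DNA in an adult therefore no more proves a nymphal meal on a vole than fluorescence proves metastasis. Both lists may include larval meals, which would shrink a real difference, and more ticks or probes would preserve that bias. There is also no counterstain that marks the older DNA for exclusion.

Larval host DNA can withstand two molts. An adult may reveal its first host, its second, both or neither, so restricting the analysis to single-host adults won't help. Keep the questing nymphs as evidence of larval hosts, and relabel the adult list "larval or nymphal meal, stage unresolved". Carryover is not found consistently across laboratories, so check whether the resemblance is real by counting attached larvae and nymphs on voles and the swamp's other hosts.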